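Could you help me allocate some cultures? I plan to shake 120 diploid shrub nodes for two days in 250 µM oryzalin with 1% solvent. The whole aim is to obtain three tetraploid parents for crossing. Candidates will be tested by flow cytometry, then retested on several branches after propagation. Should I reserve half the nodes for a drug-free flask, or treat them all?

Most people would worry about chimeras passing as tetraploids, but your retesting after propagation covers that.

Treating everything does leave the drug inseparable from its delivery, and in such designs an agent collects credit for whatever the handling does. Here, shaking with solvent can itself give some tetraploids and mixoploids, at least in one shrub species, so your yield might overstate what oryzalin achieves.

However, that error matters only if you draw a conclusion about the drug. You want three parents, and a stable tetraploid is useful whatever doubled it. No result from the drug-free flask would change which plants you keep.

Treat all 120. Screen one shoot per surviving node, set aside the mixoploids, and propagate more than three candidates so that you have spares after retesting.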